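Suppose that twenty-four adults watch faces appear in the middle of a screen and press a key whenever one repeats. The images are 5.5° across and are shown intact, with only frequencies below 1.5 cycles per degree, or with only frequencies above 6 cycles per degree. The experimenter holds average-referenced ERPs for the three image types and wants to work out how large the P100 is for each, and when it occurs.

One image type puts only fine detail at fixation. Such detail evokes an early occipital negativity, and the measurement rules follow from that.

1. Scalp voltages add, so write V(t) = P(t) − N(t), where P is the P100 and N is the overlapping negativity's magnitude.
2. Wherever N exceeds P, V is negative. This likely explains why high-pass faces can reverse at Oz, O1 and O2 alike. Hence measure all three conditions more laterally, at PO7 and PO8.
3. Pooling reversed and positive sites cancels signal in just one condition, distorting the comparison.
4. Collapsing conditions gives (intact + low-pass + high-pass)/3, which can stay positive despite a negative term. Hence plot each condition at all five sites, keeping only sites that always peak positively. This also tests whether your setup shows the reversal, as laboratories' results are mixed.
5. Some N may remain laterally, so an earlier peak need not mean faster processing. Nothing here fixes the order of amplitudes or latencies, and labs disagree on both. Hence stretch a shared 60 to 140 ms window until all peaks fit comfortably.

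Finally, read the height and time of each participant's highest local maximum, per condition and electrode, confirming that it precedes the N170.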